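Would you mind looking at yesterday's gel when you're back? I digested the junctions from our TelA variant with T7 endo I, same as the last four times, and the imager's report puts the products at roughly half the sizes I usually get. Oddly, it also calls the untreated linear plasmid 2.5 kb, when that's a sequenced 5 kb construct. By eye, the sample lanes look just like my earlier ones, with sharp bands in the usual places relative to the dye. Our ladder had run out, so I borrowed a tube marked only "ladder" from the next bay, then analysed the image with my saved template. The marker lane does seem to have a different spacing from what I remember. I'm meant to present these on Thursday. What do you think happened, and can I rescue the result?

Your digest is almost certainly fine. The borrowed ladder is probably a different one, and your saved template assigned the old ladder's sizes to its bands. That would explain why the known 5 kb plasmid and your products are all out by the same factor while running in their usual places.

You can probably rescue it from the existing image:

1. Ask the next bay which ladder it is, and check the band count and bright reference bands against the manufacturer's picture.
2. Reanalyse the original image with those sizes, checking each band assignment by hand, and save it separately from your usual template.
3. Confirm that the linear plasmid now reads about 5 kb. If so, you can trust the product sizes too.
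4. If nobody can identify the tube, run it beside a labelled ladder on the same percentage gel, and use that to calibrate yesterday's image. Add any leftover digest and linear plasmid, and you will have a replacement figure within a couple of hours.

Don't just double the reported sizes, because the error may vary along the gel. If you can't recalibrate by Thursday, show the gel beside an earlier one, label the 5 kb control, and describe the products as matching the pattern of your previous four experiments.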